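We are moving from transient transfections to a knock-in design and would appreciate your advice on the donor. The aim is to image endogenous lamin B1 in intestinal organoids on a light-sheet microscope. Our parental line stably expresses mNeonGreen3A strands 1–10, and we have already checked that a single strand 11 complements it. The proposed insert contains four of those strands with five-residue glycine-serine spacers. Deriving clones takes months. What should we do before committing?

That donor could cost you months for hardly any extra light. Native mNeonGreen3A strands work well alone but poorly in tandem, whatever microscope you use. Modeling suggests, without proving it, that they bind each other instead of the large fragment.

Shorten each repeat to its first 13 residues, removing the terminal aspartate and both methionines. Build candidates with one or two aspartates appended, with and without tyrosine in place of phenylalanine 12. Leave your spacers alone.

Test complete four-copy arrays on H2B in a transient assay, because a lone strand conceals the problem. Include the native array, single tags and intact protein. Encode a reference color on each tag transcript, and add a fourfold excess of separately marked large-fragment plasmid, keeping total DNA equal. Choose by the median green-to-reference ratio in marker-positive cells. A good array should give a little over twice its single-copy signal.

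Verify the emission spectrum and look for clumps at high expression before making the donor. Also confirm that your organoids supply the large fragment in excess.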